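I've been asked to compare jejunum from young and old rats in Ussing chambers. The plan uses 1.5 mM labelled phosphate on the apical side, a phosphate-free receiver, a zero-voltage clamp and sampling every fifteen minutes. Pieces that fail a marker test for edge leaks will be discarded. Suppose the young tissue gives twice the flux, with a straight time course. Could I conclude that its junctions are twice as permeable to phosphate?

Anyone would ask whether delicate young tissue tears during mounting, but the leak test covers that. What bothers me is that I would measure everything arriving and name it after a single route. Any other contributor gets silently added to the one I care about. It is like estimating bacterial polysaccharide from the Congo red that vanishes from a culture's liquid: gentamicin in the medium can precipitate the dye too, and the polysaccharide gets the credit.

My other contributor would be carriers moving phosphate through cells. They would inflate the permeability, and if young rats have more carrier activity, I could announce a change in junctions that never changed. Neither clamping nor a straight time course excludes this.

Nor can I argue that the carriers are saturated at 1.5 mM. Even a sparse carrier working at its ceiling may outpace diffusion. Mouse jejunum favours absorption at 2 mM, yet gives symmetric fluxes at 70 mM. For rats that is grounds for suspicion, and I need to test it.

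At each age I'll mount adjacent pieces with the 1.5 mM phosphate and tracer on the basolateral side, leaving the apical side phosphate-free. Passive flux should be equal both ways. If absorption is larger, I'll treat the excess as active and compare ages using reverse flux divided by concentration. Without those pieces, I can claim only a doubling of apparent total permeability.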